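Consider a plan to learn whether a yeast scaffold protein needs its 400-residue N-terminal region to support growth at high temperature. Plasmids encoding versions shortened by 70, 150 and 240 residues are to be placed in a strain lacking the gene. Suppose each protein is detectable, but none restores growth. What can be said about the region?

These results show only that three truncations abolish function, since nested cuts can share one defect. In one viral protein in cultured cells, a longer deletion retains activity that shorter ones lose. Whether this yeast protein behaves similarly must be tested. Delete all 400 residues, confirm expression, and compare two independent clones with wild type, empty vector and a shorter truncation. Reproducible growth above empty vector makes the region dispensable in this assay, so report it as a percentage of wild type. Claim support for a requirement only if the remainder accumulates, appears folded and also fails at another endpoint.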